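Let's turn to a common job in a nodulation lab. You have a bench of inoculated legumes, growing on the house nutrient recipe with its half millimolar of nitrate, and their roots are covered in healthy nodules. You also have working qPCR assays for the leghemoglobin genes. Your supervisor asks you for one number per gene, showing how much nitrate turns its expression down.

Most of you would give half the plants a big dose and call the remainder untreated. But healthy nodules don't tell you that those genes are fully on. Half a millimolar can take away roughly one to two thirds of the transcript in a couple of days.

Imagine that expression starts at 100 and high nitrate brings it to 10. If your control has already slipped to 50, you report fivefold when the answer is tenfold. And because each gene slips differently, you distort the comparison between them too.

So leave nitrogen out from the day you inoculate. Effective nodules will provide it. Two days before your four-week harvest, give one group 10 millimolar potassium nitrate, another matching potassium chloride, and another half a millimolar nitrate as a treatment in its own right. Keep the fourth at zero, and compare everything with that, gene by gene.

Those rough sizes apply to transcripts after short exposures in Lotus japonicus. Your low-dose group will tell you whether your plant behaves likewise.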